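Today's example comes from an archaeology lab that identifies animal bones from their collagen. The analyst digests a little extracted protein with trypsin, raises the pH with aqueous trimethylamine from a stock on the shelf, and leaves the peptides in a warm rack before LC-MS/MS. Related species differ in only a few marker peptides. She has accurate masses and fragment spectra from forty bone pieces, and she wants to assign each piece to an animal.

Treat the base before it ever touches the digest. Put n-propylamine into the trimethylamine solution, seven to nine moles for every hundred, and give it twenty minutes at room temperature.

Why bother, when a tertiary amine looks so harmless? Trimethylamine can bring formaldehyde with it. Formaldehyde joins a peptide's N-terminus, water leaves, and the peptide gains one carbon, exactly 12.000 daltons. Triethylamine brings acetaldehyde and adds 26.016, while tripropylamine brings propionaldehyde and adds 40.031. Our analyst could mistake such a shift for a difference between animals. Buying a new bottle, distilling it or using dry solvent will not reliably save her, and aqueous stocks may worsen as they stand. Propylamine works by getting to the aldehyde first. It also competes for amine-reactive tags, so for labeling you should consider another base.

Now, what about the data she already has? First she estimates her exposure, which is amine concentration times aldehyde fraction. If that fraction were 0.05 percent, 100 millimolar base would deliver 50 micromolar aldehyde. Comparing that with her peptide concentration tells her the risk, though not the yield.

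Then she searches again with a variable N-terminal gain of 12.000, looking for both forms of each marker. Remember to divide by charge, so doubly charged partners sit six units apart. Accurate mass checks the composition, and fragmentation finds the site: the b series moves and the y series does not. Keep lysine in mind as a less likely site.

Next she divides a fresh digest among four tubes. One gets no base, one gets untreated base and one gets pretreated base. Of those three, only the untreated tube should contain adduct. The fourth gets formaldehyde as a positive control. For the stock itself, she uses headspace GC-MS, because proton NMR may overlook so little aldehyde and Schiff's color reaction depends on pH and is merely qualitative.

Finally, our knowledge rests mainly on a few peptides in very concentrated amine. A mild pH adjustment may produce little adduct, and workup may reverse some, so those four tubes are how she finds out.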